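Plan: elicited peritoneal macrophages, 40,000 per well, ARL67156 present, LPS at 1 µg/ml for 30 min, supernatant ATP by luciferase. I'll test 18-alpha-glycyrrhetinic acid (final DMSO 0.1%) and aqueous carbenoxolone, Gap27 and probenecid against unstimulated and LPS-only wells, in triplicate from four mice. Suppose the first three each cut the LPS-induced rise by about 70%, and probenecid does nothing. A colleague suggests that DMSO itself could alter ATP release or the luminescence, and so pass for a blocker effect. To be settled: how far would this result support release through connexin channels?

This result would give good pharmacological support for connexin channels, most likely hemichannels, carrying most of the LPS-induced ATP release.

DMSO cannot reasonably account for the pattern. It is present only with 18-alpha-glycyrrhetinic acid, and at 0.1% it is unlikely to change either release or luciferase output by anything near 70%. More decisively, carbenoxolone and Gap27 give the same reduction with no DMSO at all.

The strength of the case lies in the agreement between different kinds of blocker. Glycyrrhetinic acid and carbenoxolone are chemical relatives with broad actions, and carbenoxolone also blocks pannexin 1. Gap27, however, is an unrelated peptide that mimics an extracellular loop of connexin 43. Probenecid inhibits pannexin 1, so its lack of effect at a normally effective dose argues against that route. ARL67156 limits ATP breakdown throughout, so the differences should mainly reflect release.

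I would report that roughly 70% of the rise is sensitive to connexin blockers, with connexin 43 the leading candidate. The remainder could reflect incomplete block or another release route.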